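In cultured mouse adipocytes at 1 nM insulin, the Akt inhibitor MK2206 can abolish Glut4 translocation while only partly reducing AS160 T642 phosphorylation. Raising the dose until the band disappears then means rejecting a dose that already works. Results differ between labs, so check this in your own cells.

At doses up to 1 µM, the block comes from Akt inhibition, since drug-resistant Akt2-W80A restores translocation. Why phosphorylation persists is unknown. Translocation may require a threshold level, or the band may include background or AS160 that does not control Glut4. Either way, residual phosphorylation of a substrate does not by itself prove residual function.

The mismatch can occur in 3T3-L1 adipocytes, where 1 µM MK2206 is a workable dose. Neither the mismatch nor the dose should be assumed for other cells or insulin concentrations, so titrate once under your own conditions. The following recipe is a starting point.

1. Express HA-Glut4-GFP. For rescue, electroporate 30 µg of Akt2-W80A plasmid with 45 µg of reporter.
2. Serum-starve for 2 hours, then add vehicle or MK2206 for 60 minutes, trying 0.01, 0.03, 0.1, 0.3, 1 and 3 µM first. Follow with 30 minutes with or without insulin, at 1 nM or your usual concentration.
3. Fix the cells, stain surface HA without permeabilizing, and measure the background-corrected HA/GFP ratio in at least 50 cells per condition.
4. Blot parallel dishes for phospho-T642 over total AS160, within the linear range. Subtract basal values and compare the fraction of each insulin response remaining. If phosphorylation outlasts translocation, dosing by blot would overdose. If translocation outlasts the band, it would underdose.
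5. When your conclusion depends on Akt specificity, confirm that Akt2-W80A restores translocation at the chosen dose and leaves it unchanged without drug. The mutant resists up to 1 µM, but resistance above that shouldn't be assumed. If rescue fails, check expression and try less drug.

The blot is the right readout when T642 phosphorylation is itself your outcome, and phospho-Akt blots remain appropriate for confirming that the inhibitor reached the pathway. If phospho-T642 and translocation fall together under your conditions, use the blot for routine dose checks. Otherwise, choose the lowest dose that returns translocation to basal, even if a band remains.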